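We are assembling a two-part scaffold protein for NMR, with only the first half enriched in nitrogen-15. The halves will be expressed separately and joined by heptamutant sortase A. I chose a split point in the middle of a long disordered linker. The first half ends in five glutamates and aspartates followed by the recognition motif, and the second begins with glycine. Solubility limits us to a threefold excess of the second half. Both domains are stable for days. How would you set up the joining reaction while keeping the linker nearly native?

Change the first construct before buying isotope by adding one glycine between the acidic residues and the motif. Splitting within a disordered linker gives the enzyme room, but an acidic run directly before the motif can still leave ligation slow and incomplete. This concerns the motif-bearing half, so it matters whether the partner is a peptide or a whole domain. Retain a glycine after the motif too.

With abundant small partner, a one-glycine junction needs hours, whereas a ten-residue glycine-serine spacer can finish in around half an hour. Your stable domains and need for a native linker favor the single glycine. Those times rest on narrow evidence, and a threefold excess may be slower or plateau lower.

Rehearse with unenriched halves at your actual concentrations and room temperature, measuring intact masses half-hourly for four hours. Track joined product as a fraction of product plus unreacted and hydrolyzed first half, grouping adducts with their parents. These species may ionize differently, so check a gel as well. Harvest at the plateau, and overlay the final NMR spectrum on that of the native scaffold.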